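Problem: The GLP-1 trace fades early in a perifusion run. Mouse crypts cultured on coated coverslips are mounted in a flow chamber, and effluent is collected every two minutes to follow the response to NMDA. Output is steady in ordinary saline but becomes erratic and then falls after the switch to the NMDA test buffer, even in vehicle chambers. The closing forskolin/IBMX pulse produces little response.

Inspect the coverslip, then check whether the test buffer lacks Mg²⁺. Leaving it out unblocks NMDA receptors, but established crypts can quickly come loose and be carried away. Integrins probably need the Mg²⁺ to grip matrix, with calcium a poor replacement. A successful GLUTag run does not clear the buffer, because that line tolerates the omission.

Restart with fresh coverslips and 1.2 mM MgCl₂ in every reservoir. If you need less channel block, perifuse spares with 1.2, 0.6, 0.3 and 0.1 mM during the stimulation period, at the real flow rate and duration. Count crypts in fixed fields before and after. Adopt the lowest level at which retention, LDH leakage, baseline output and the forskolin/IBMX response match 1.2 mM. Spin the fractions so that shed cells are not assayed as released hormone.

A flat NMDA response with Mg²⁺ present may reflect residual block and cannot rule out receptors. Detachment has been described only informally, with no established mechanism or safe threshold, so examine each coverslip after its run.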